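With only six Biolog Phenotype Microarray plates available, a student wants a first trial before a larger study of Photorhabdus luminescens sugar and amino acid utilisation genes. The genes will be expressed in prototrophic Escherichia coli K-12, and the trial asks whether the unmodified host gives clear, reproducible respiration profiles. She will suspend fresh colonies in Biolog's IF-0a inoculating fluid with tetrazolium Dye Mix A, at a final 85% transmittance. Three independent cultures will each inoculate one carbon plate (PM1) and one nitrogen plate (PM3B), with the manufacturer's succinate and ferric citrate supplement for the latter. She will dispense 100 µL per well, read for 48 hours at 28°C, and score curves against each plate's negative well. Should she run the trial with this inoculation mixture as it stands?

Let's see whether anything in that mixture could feed the cells or hold them back. IF-0a is meant to leave the nutrient under test to the well, so the host has to make its own amino acids and vitamins. That would trouble many cloning strains, but hers is prototrophic.

The succinate is a carbon source, and it would raise the signal throughout PM1 if it got in there. She's adding it only for PM3B, though, where the cells need carbon, and K-12 can respire it. It contains no nitrogen, so it won't mask the nitrogen comparisons. Ferric citrate brings citrate along with the iron, but K-12 doesn't use citrate as a carbon source aerobically, and that plate already has succinate. It adds no nitrogen either.

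Then there's the dye. Tetrazolium takes electrons from metabolism and can inhibit some bacteria, but Mix A is intended for organisms such as E. coli. A few reducing sugars can also colour it without cells, which the negative well wouldn't reveal. That could qualify the reading of an occasional pentose well in the larger study, but it wouldn't create a whole profile or obscure whether three cultures agree.

The cells themselves bring stored nutrients and perhaps traces of agar medium. At 85% transmittance the inoculum is dilute, and each plate's negative well receives the same carryover, so any background will be visible. Running at 28°C will slow things relative to 37°C, but 48 hours should be ample for readily used substrates. Weak ones may stay borderline, which is useful to learn from a pilot.

Three cultures on two plate types use her six plates to test exactly the reproducibility she cares about, and I can't find an ingredient that defeats that purpose. Yes, she should run the trial with the mixture as it stands.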